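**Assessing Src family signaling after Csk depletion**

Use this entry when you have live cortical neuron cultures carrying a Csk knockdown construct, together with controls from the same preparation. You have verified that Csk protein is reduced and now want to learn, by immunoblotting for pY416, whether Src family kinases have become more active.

1. Biotinylate intact cells with cold sulfo-NHS-biotin, then quench with glycine. Csk acts near the plasma membrane, so whole-lysate pY416 may hardly move despite local activation.
2. Extract with 1% Triton X-100 plus protease and phosphatase inhibitors. Omit SDS, which would strip the unlabeled kinases from their labeled surface partners.
3. Keep an input aliquot and collect the remainder on streptavidin beads to enrich surface-associated kinase.
4. Wash, blot both fractions together, and compare pull-down pY416 / input pY416 between knockdown and control. A higher ratio with steady input supports local activation.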